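Read hastily, dim staining for the fat transporter CD36 would mark a macrophage as poor at taking up fat. Yet among chilled cells from the mouse abdomen, the dimmer subset takes up more, possibly because it keeps transporter inside and brings it out when warm.

My other reading concerned macrophage migration. A mouse whose cells move badly can still have a normal number in its inflamed abdomen, perhaps because they both come and go slowly. In each case, a head count in one place is a poor guide to the traffic through it.

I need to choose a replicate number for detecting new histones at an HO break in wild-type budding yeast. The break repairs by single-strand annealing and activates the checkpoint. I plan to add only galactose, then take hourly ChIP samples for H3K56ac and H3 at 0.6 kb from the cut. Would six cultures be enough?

Any power calculation assumes that arrivals will pile up, which they won't if departures keep pace. The chromatin beside my break corresponds to the cell surface or the abdomen, with the mark entering on new histones and leaving by deacetylation. Six cultures could give me a very precise flat line, and false confidence that nothing was deposited.

Sirtuins seem to erase H3K56ac here before it builds up, checkpoint or no checkpoint. Unlike the macrophage workers, I can best expose the traffic by closing the exit. I'll pilot paired cultures with and without 25 mM nicotinamide, present from before reassembly until the last sample. Even then the rise is short-lived, so I'll crowd my samples around the appearance of repair product, with an uncut locus alongside. The treated peak and its scatter will set my replicate number.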